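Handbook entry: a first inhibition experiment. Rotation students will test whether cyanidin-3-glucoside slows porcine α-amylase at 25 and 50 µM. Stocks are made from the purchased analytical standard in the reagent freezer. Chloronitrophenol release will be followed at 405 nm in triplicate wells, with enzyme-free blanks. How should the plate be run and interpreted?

Extra checks are called for when a plant pigment preparation leaves the rate unchanged or raises it. Black carrot extract can do this while inhibiting by calorimetry at a higher dose. Experience varies among labs, so check such preparations with product standard curves, with and without pigment, as well as calorimetry. Here the material is commercial cyanidin-3-glucoside. Absorbance detects its inhibition at these doses, and calorimetry agrees that it inhibits.

1. Hold the dilutions at assay pH for an hour, so that their color settles before reading.
2. Do not exceed 50 µM, because the compound itself absorbs at 405 nm.
3. Prepare a blank for each dose and an inhibitor-free control with matching solvent, so that neither background nor solvent is mistaken for an effect.
4. Fit the early, linear part of each trace and subtract its blank's slope, because later readings reflect substrate depletion.
5. Calculate percent inhibition as 100 × (1 − sample rate/control rate), which puts both doses on one scale.

Report the mean and spread directly from the plate.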